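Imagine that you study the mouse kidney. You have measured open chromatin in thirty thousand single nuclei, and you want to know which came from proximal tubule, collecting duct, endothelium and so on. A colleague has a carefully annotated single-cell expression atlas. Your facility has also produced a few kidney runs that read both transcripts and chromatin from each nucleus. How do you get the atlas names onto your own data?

The paired runs will be our bridge. Since they link the assays cell by cell, we could use any chromatin features we liked, and most of you would pick peaks to keep the distal enhancers. But look at one nucleus. It has just two copies of most loci, and we capture them inefficiently, so its peak counts are nearly all zeros. Adding up fragments by gene gives a steadier measurement, called gene activity. That choice can matter more than which transfer algorithm you run.

So first, count fragments in each gene body plus 2 kb upstream. Use exactly the same intervals and normalization for the bridge and your own nuclei, and call these matrices Z.

Second, write the atlas's K labels as a matrix Y, with +1 where a cell belongs to a type and −1 elsewhere. Fit Y ≈ X_ref B by partial least squares, where X is normalized RNA. Begin with K components and tune by cross-validation.

Third, calculate X_bridge B and rescale it so that the types' scores are comparable. This gives S. Leave it continuous.

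Fourth, fit another partial least squares model, S ≈ Z_bridge C. Notice that we still need the bridge, because it teaches us how accessibility relates to identity.

Fifth, rescale Z_query C and name each nucleus after its largest score. If you want to cluster the scores, it tends to help to set the negatives to zero.

How far should you trust this? The evidence is thin, especially for fine subtypes, and sparsity is only the likely explanation. Peaks might win with deeper sequencing or enhancer-defined states. So annotate your paired runs with categories matching the atlas, rotate which run is the bridge, and predict the rest from chromatin alone. Compare the two inputs by balanced error, which is the misclassification rate averaged over cell types.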